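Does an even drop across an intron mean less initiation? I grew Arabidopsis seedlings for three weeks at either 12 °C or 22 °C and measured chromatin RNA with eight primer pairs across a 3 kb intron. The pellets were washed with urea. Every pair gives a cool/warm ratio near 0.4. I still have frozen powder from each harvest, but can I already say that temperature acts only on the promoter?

Not yet, because faster splicing can look identical. Excised lariats may survive the wash, and slow 5'-to-3' degradation leaves mostly their 3' portions. That offsets the 5' excess of nascent RNA and erases the slope you would expect. Support for such retention is limited and indirect, so test it on your gene.

Extract total RNA from your powder and run all eight pairs against genomic DNA standards. Look at the warm profile first. If it climbs toward the 3' end, lariat decay is slower than elongation, and a climbing cool/warm ratio suggests faster splicing. If it drops, decay outpaces elongation, and a climbing ratio suggests slower splicing. Initiation alone keeps both fractions' ratios flat.

Next, fit both sets of ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd]. F is initiation, L intron length, x position, v elongation speed, ks splicing rate and kd lariat decay speed. Fix the retained fraction f at 1 for total RNA and fit one chromatin value for both temperatures. Constrain v by polymerase profiling, and check whether slower lariat decay fits equally well. Steady state is plausible after three weeks, but not during the first hours of cooling.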